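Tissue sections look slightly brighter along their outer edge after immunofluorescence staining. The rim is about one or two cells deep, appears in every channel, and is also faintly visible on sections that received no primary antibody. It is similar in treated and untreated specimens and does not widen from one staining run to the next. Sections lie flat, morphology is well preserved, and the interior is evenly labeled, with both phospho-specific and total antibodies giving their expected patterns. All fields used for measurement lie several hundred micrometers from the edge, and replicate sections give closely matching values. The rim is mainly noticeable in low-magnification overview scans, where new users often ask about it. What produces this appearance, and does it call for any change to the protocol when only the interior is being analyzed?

This is the ordinary edge effect, and it needs no change to your protocol. A narrow, stable rim has no practical bearing on measurements made several hundred micrometers away, particularly with even interior labeling and closely matching replicates.

Several small effects contribute. The outer surface of a specimen meets fixative first and is most exposed to handling and brief drying, all of which can increase autofluorescence and nonspecific binding. The free edge of a section also gives reagents extra access and tends to retain a little more antibody. Seeing the rim in every channel and faintly without primary antibody fits this explanation, since at least part of it must be autofluorescence or secondary antibody binding. Its similarity in treated and untreated specimens gives you no reason to suspect a treatment effect.

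Carry on as you are, and write your existing margin into the analysis procedure so that everyone selects fields the same way. For example, excluding the outer 100 µm comfortably clears a rim one or two cells deep and leaves all your current fields eligible. Set exposure and intensity thresholds using the interior, because automatic settings can be driven by the bright edge and make the rest look dim. For new users, an overview scan saved beside its no-primary control makes a handy explanation.

It would only deserve another look if the rim began spreading toward your measurement fields or differing between groups, or if you wanted to measure the tissue surface itself.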